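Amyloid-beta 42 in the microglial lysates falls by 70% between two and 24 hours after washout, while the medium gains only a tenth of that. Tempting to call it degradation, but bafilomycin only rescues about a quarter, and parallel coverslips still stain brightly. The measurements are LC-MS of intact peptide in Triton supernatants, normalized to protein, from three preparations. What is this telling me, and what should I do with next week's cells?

Much of the missing peptide has probably aggregated and is in your Triton pellet. The bafilomycin rescue suggests some lysosomal degradation. Truncation could also contribute, since antibodies can stain fragments your assay misses.

Next week:

1. Collect medium, supernatant and pellet at both times, with and without bafilomycin.
2. Extract pellets and emptied wells with 70% formic acid, sonicating the pellets. Try any saved pellets now.
3. Extract parallel wells directly in formic acid for a total.
4. Add labeled amyloid-beta 42 to each fraction before cleanup, and report amounts per well, since protein content can change.

If the pellet gains what the supernatant loses, it is aggregation. If cells plus medium still fall, look for truncated forms by MS to support degradation.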